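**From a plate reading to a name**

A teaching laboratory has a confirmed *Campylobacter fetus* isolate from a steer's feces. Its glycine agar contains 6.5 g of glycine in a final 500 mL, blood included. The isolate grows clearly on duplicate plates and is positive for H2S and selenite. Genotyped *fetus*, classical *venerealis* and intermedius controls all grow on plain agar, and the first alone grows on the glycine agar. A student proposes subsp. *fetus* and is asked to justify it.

Let T be the highest glycine concentration a strain tolerates, and let c be the concentration in the agar. A viable, standardized inoculum grows when T ≥ c. Growth thus supplies only a lower bound on T.

For subsp. *venerealis*, including biovar intermedius, T can be as large as 1.1%. At the traditional c = 1.0%, any such strain with T between 1.0 and 1.1% grows and is mistaken for *fetus*. It follows that growth argues against *venerealis* only when c > 1.1%. This is why a positive 1% plate must be followed by a series spanning that limit.

Now substitute the recipe in hand:

c = 100 × 6.5 g ÷ 500 mL = 1.3% (w/v).

Hence T ≥ 1.3%, which already lies outside the overlap. Although the limit is only lightly validated, the controls show that this batch separates the types. The ordinary reading of growth therefore holds, and both biochemical reactions agree with it.

The student can record presumptive subsp. *fetus*, noting growth at 1.3%, without pouring further plates.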